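Infrared analysis of precipitated cellulose is meant to show how much polymer has been grafted onto it. But loose crosslinked particles become trapped as the cellulose comes out of solution, survive washing, and are counted as graft.

Titration of beads loaded with quantum dots likewise overstates their sites for attaching molecules, probably because the dots' coating adds acid groups that protons reach and larger molecules cannot. Both methods credit one component with a total that has several sources.

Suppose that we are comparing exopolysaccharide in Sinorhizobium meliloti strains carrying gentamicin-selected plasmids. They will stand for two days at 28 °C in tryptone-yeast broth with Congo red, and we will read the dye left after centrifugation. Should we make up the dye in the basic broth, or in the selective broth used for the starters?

Here too the result is a total, and anything that takes dye out of solution adds to it. Polysaccharide-bound dye corresponds to true graft or usable sites, and precipitated dye to the particles or extra acid groups. Gentamicin can precipitate Congo red in LB, so suspect it in this broth, where it could make a poor producer look productive.

Choose the basic broth. Keep gentamicin in the starters, pellet and resuspend the cells without it, and omit it from every dye-containing culture and control. Incubate and spin the cell-free dye broth, which should leave no red pellet. Finally, plate the finished cultures with and without gentamicin to check plasmid retention.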